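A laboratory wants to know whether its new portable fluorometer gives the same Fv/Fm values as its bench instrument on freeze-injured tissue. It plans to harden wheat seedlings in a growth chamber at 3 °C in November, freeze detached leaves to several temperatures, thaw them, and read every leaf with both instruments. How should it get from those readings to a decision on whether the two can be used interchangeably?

Most people would simply subtract one instrument's reading from the other's for each leaf, and here that is right.

To see why, consider how a reading arises. A leaf has some actual fluorescence ratio, T, set by its growth, hardening and injury. The bench instrument reports B = T + b + e, where b is its systematic offset and e is random error. The portable reports P = T + p + f, with its own offset and error.

If the aim were to predict winter survival, T would have to track the hardiness of the whole plant. In central European field wheat, it mostly does that poorly in December and January and better in February. Leaves hardened in a chamber above freezing might also be poor guides.

Here, however, both instruments read the same leaf, so the difference is d = P − B = (p − b) + (f − e). T cancels, and its relation to survival never enters. The leaves need only cover the range of values the laboratory will measure. The procedure follows from this.

First, decide how large a disagreement is tolerable.

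Second, prepare about fifty leaves, ranging from unfrozen to severely injured, and mark one measuring spot on each.

Third, dark-adapt each leaf for 30 minutes and read the spot with one instrument. Dark-adapt it again and read it with the other. Alternate which goes first, so that changes in the thawed tissue do not masquerade as an instrument offset.

Fourth, plot d against (P + B)/2 to see whether the offset or scatter changes with injury.

Fifth, if both are steady and the differences are roughly normal, calculate the limits of agreement as the mean of d plus or minus 1.96 standard deviations. Otherwise, calculate limits separately for mild and severe injury.

Use the November chamber leaves as planned, and treat the instruments as interchangeable wherever those limits fall within the chosen tolerance.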